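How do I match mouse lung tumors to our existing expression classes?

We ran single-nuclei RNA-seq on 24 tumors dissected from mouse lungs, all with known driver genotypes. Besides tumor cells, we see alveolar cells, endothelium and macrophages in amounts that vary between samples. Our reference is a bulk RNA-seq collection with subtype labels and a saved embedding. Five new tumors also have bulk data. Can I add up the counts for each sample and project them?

The varying amount of normal lung and macrophages is what matters here. Adding everything seems to imitate bulk, but tissue pieces differ, some nuclei are recovered more readily, and cell types contain different amounts of RNA. Your sum may be a mixture the bulk sample never had, and may land beside references that merely share its normal cells. Build your main profile from neoplastic nuclei alone.

1. Identify those nuclei with markers and inferred copy-number changes. Leave out stroma, immune cells and adjacent lung.
2. Sum their raw counts per tumor. Also make an all-nuclei sum for comparison, and note the neoplastic fraction.
3. Quantile-normalize each set to the reference's log-scale distribution. Don't integrate by mouse, since that can erase genotype differences.
4. Fit each reference gene against batch and genotype, giving zero weight to samples of unknown genotype or mostly normal tissue. Across your new tumors, compute offset = mean(observed expression − reference expectation for that genotype). Subtract each gene's offset from every profile, treating the two sets separately.
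5. Keep the variable genes that defined the reference clusters. Fill missing genes with the mean of about 15 nearest bulk samples by cosine distance.
6. Center genes consistently with the reference, project into the saved embedding, and take labels from neighboring samples.

Then check subtype markers and centroid correlations. Genotype agreement isn't fully independent support, because genotype entered the correction. Where the profiles disagree, prefer the neoplastic call and look at which normal cells were plentiful. If tumor nuclei are scarce, resample them and leave unstable calls blank. A reference cluster defined by normal lung represents contamination.

Labs have had mixed results with this approach, and it may fail for mainly stromal or immune classes. Use your five pairs to see which construction lands closer to its bulk partner.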